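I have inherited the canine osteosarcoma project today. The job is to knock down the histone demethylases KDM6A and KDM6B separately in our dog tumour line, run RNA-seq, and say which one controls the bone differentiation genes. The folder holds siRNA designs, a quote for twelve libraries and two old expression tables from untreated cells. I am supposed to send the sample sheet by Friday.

First I need to know that both enzymes are there. Being widely expressed guarantees nothing: HepG2 has NSD1 mRNA at only about 1% of TBP or less. Targeting an absent demethylase would hand me off-target genes that I might believe.

I'll convert both tables to parts per million of the protein-coding total, compare with TBP and question anything under about 1. Then I'll test our stock by RT-qPCR and western beside dog cells expressing both. If either is undetectable, its libraries go to independent siRNAs against the other.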